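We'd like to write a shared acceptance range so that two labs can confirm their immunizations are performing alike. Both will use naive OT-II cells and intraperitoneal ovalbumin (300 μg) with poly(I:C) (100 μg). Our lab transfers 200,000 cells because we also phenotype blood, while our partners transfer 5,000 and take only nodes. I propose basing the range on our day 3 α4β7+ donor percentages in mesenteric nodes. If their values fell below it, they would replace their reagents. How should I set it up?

Base the shared range on matched transfers, or your partners may throw out good reagents. With this immunization, 200,000 cells give a higher day 3 α4β7+ fraction in mesenteric nodes than 5,000, so you should expect their values to be lower even when everything is working. Agreement on day 5 wouldn't settle the matter, because the dose effect has disappeared by then.

Keep your 200,000-cell group, since 5,000 cells leave too few in day 3 blood to phenotype. In each reference run, add a 5,000-cell group, immunize it identically, and collect its nodes on the same day. Agree on staining and gates with your partners.

Subtract your low-dose mean α4β7+ percentage from your high-dose mean. Put that difference, its confidence interval and both cell numbers in the shared protocol, as a description of the node results only. Your blood values stay unadjusted.

Then derive the shared range from your 5,000-cell mice, and have your partners investigate their immunization only if they fall outside that range.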